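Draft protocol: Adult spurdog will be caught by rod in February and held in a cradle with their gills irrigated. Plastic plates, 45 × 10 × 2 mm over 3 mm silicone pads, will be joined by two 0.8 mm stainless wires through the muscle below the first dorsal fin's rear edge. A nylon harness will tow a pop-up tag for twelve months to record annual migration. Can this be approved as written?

Comments: Not yet, because nothing firmer than flesh carries the load for that whole year. A slender fixing under continual tension can edge through soft tissue, however snug it is on deck.

These wires can do so in the spurdog's thin dorsal muscle, probably pulled by the towed tag. Expect shedding from around August or September, which would cost you the autumn and winter movements.

Keep the hardware, but anchor the front wire in the cartilage at the base of the first dorsal spine. This can hold for a year, although the evidence is limited. Substitute these steps:

1. Dissect a similarly sized carcass to locate the cartilage and confirm clearance above the vertebral column.
2. Set the plates with their front holes over the spine's base.
3. Push the front hollow needle across through the cartilage, feeling for firmer resistance and avoiding the hard spine.
4. Pass the rear needle parallel through muscle, one hole spacing behind, then thread and secure both wires.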